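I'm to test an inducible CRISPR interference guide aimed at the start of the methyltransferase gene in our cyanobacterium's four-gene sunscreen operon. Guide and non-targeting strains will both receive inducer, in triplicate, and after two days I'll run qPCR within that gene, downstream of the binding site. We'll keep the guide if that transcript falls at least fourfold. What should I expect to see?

Side effects of the inducer would be most people's concern, but the control strain gets it too. I do notice that I'm watching one gene among several transcribed together. Such neighbours can respond differently to one treatment, possibly through internal promoters or uneven RNA turnover, so a lone reading can misrepresent a pathway.

The four may well differ here, since blocking transcription often lowers downstream genes more than upstream ones. But our decision concerns the methyltransferase transcript itself, which I'm measuring directly. Whether the other three rise, fall or stay put, it either meets the threshold or doesn't.

With near-perfect amplification, a good guide should raise its ΔCq by at least two cycles over the control, and an inactive one should leave it about the same. I'll run the single assay as planned and report the result as knockdown of that gene.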